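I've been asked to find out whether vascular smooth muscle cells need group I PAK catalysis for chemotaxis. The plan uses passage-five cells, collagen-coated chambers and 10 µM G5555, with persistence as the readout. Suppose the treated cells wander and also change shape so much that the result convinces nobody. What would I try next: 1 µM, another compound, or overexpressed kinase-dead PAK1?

All three fallbacks leave me with cells full of inactive enzyme. Such a protein can keep gathering partners, and may hold them longer than the working version would. If that causes the trouble, I'll reproduce it with each cleaner reagent, because it is on target.

Fibroblasts give me grounds for suspicion. There, inactive PAK seems to act as a scaffold that pushes PI3K too hard, and cortactin rings appear at either dose, with different inhibitors and with the mutant. My cells might wander because of added signalling, which I'd misreport as a need for catalysis. Findings vary between labs, and I can't assume smooth muscle behaves alike.

So I'll measure phospho-AKT against total AKT, spreading, and rings in at least 100 cells per replicate. Even if phospho-AKT drops, as in some cancer lines, I'll go on to vehicle, G5555, the PI3K inhibitor LY294002 at 10 µM, and both, with and without a gradient. I need the gradient response to withstand LY294002 alone, and the combination to quiet any excess signalling with PAK still inhibited. If persistence then recovers, as it can in fibroblasts, I'll report that it doesn't need PAK catalysis under those conditions.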